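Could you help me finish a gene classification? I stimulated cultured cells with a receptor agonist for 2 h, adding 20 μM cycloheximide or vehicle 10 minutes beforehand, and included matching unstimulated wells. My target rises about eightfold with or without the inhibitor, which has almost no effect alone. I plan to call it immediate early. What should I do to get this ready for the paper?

Your result supports only "resistant at 2 h, class unresolved." Under cycloheximide, a transcript can lag and then catch up, even when the inhibitor-only control is flat.

1. Find when your target first rises.
2. Repeat your four conditions then and later, typically at 1 and 2 h.
3. Wherever induction is significant, compute inhibition from linear values: 1 − (combined − untreated)/(agonist − untreated).

By convention, early inhibition of 20–80% indicates probable second phase despite later recovery. Claim immediate early only if inhibition stays under 20% from onset.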